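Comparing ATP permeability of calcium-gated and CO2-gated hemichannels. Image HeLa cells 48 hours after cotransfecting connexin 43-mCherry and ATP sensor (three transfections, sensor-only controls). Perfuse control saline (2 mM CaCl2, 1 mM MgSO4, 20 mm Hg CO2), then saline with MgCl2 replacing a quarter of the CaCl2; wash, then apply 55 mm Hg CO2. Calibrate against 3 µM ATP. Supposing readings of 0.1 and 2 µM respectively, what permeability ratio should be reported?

I'll start with what the sensor responds to, which is ATP concentration at the cell surface. That depends on the number of channels, the fraction of time they are open, the permeability of each open pore, the ATP gradient and the rate of washout. Dividing 0.1 by 2 gives 0.05, but that is a permeability ratio only if both treatments open the channels to a similar extent.

So does the first treatment open them? Replacing a quarter of 2 mM CaCl2 leaves 1.5 mM calcium, which is still a normal physiological concentration. Magnesium, itself a weaker inhibitor, rises to 1.5 mM, so total divalent cation stays at 3 mM. Substantial opening of connexin 43 generally needs calcium to fall to a few tenths of a millimolar or below. This solution misses that by a wide margin, and the channels should stay mostly shut.

What would I see if no calcium-dependent opening occurred at all? I would expect a reading near baseline, perhaps with a little leak or disturbance from the solution change, and 0.1 µM fits that well. Sensor-only cells cannot help, since closed channels and absent channels both give little signal.

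I also wonder whether raising CO2 could alter fluorescence through pH. It would take a large artefact to mimic 2 µM ATP, and the sensor-only cells would reveal it, so that worries me much less.

I would report no permeability ratio. The twentyfold difference most likely compares largely closed channels with CO2-opened ones. I would repeat with calcium-free saline containing about 1 mM EGTA at 20 mm Hg CO2, confirm opening by dye uptake and connexin blockade, and calibrate the sensor in each solution. Even then, I would call the result relative ATP release unless channel opening had been measured independently.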